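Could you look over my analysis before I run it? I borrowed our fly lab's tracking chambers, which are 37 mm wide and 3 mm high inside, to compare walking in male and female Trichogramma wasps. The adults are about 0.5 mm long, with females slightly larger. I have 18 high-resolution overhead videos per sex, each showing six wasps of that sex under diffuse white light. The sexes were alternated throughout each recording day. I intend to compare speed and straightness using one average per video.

Your analysis can go ahead as intended. Chamber height becomes a concern when the animals fill much of the gap between floor and lid. That happens to adult Drosophila under a 2 mm ceiling, where the larger females are disturbed more than the males and confinement can pass for a sex difference. Your wasps are half a millimetre long, so the lid is about six body lengths above the floor. A slight size difference leaves both sexes with ample clearance, and you have no reason to rebuild or refilm.

1. Check that the tracker detects these small animals reliably, and repair a few videos manually to see that identity errors leave the averages stable.

2. Average speed and straightness over the six wasps in each recording, using the same time window for straightness throughout.

3. Fit each metric with sex as the predictor and recording day as a block, giving each video one row.

4. Plot the video values and report each sex difference with its confidence interval.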